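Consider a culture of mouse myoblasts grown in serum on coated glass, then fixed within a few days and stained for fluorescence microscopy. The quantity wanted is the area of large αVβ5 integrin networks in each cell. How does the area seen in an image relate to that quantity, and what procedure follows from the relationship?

Let A be network area at fixation and f the fraction a marker covers. Assuming faithful detection, the marker reveals fA.

First, A must exceed zero. Networks arise within three days on fibrillar collagen I, whereas vitronectin may need about ten, although these timings aren't directly comparable.

Second, clathrin has f near 0.2, so it misses most of A. Outlining interconnected, vinculin-negative structures containing αV and stonin1 measures A itself. The clathrin-positive area C inside then gives f = C/A.

Therefore, grow on collagen for 72 hours, take A from those outlines, and measure C separately.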